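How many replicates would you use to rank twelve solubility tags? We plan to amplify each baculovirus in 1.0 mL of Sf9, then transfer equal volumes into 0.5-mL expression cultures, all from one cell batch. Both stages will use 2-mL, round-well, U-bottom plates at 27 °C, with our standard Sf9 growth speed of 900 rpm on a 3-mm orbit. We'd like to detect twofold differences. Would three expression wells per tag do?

Batch differences between cells would normally come up first, but your single batch removes them.

Before counting wells, notice that both stages inherit their agitation from a culture of smaller cells. Enlargement makes suspended matter sink disproportionately faster, so previously sufficient mixing can become a source of variation itself.

Infection swells Sf9, and at 900 rpm they will tend to settle in both plates. The first plate is especially troublesome, because all three expression wells inherit the same stock. A weak amplification could give three low readings that convincingly condemn a good tag.

Change the speed before sizing the experiment. With this plate and orbit, infected Sf9 require about 1,200 rpm, during amplification as well as expression. Run a pilot at that speed, and sample the upper liquid of swollen cultures immediately after stopping and again after resuspension. A rise in cell count reveals settling. Once that is excluded, use the pilot's scatter to decide whether three replicates can resolve a twofold difference, giving each replicate its own amplification at 1,200 rpm.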